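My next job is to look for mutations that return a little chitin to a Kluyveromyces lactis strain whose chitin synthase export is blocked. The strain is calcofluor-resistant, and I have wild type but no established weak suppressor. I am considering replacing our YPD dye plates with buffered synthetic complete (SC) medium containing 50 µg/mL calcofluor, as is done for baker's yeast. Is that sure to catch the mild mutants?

No, it isn't. The pattern is known in a Saccharomyces cerevisiae chs6Δ strain, where partial chitin restoration can look fully resistant on YPD with 50 µg/mL calcofluor yet show partial inhibition on SC. Limited evidence there also suggests that YPD with 100 µg/mL can inhibit a mutant with no extra chitin. For K. lactis these are risks to check. Nobody has established why SC helps, so I cannot argue that the benefit must transfer.

First I need plates. I will bring SC near neutrality with 0.7 M KH2PO4, pH 7.0, at 10% of the final volume, which keeps the dye from precipitating. I will pour YPD, buffered YPD and buffered SC, each at 0, 50 and 100 µg/mL, and spot wild type, the parent and a first batch of candidates.

Next I need a weak suppressor as a control, and only a chitin measurement can confirm one. I will include some apparently resistant candidates in the assay. From saturated YPD cultures, I will extract 35–50 mg of cells in 500 µL of 6% KOH at 95°C for 90 minutes. I will wash the pellet, resuspend it in 100 µL of pH 6.0 McIlvaine's buffer and digest it with 8 µL of 7 mg/mL chitinase at 37°C for 18 hours. Then I will read released N-acetylglucosamine at 570 nm by the dimethylaminobenzaldehyde reaction, normalize to wild type and compare with the parent.

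Once a strain shows a modest rise, I can try the lowest dose that separates it from the parent. If YPD does that, I keep YPD. If only SC does, I use SC and retest any earlier negatives. If neither does, I rely on the chitin assay.

Until I have that control, I will run both media and will not discard a mutant just because it grows.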